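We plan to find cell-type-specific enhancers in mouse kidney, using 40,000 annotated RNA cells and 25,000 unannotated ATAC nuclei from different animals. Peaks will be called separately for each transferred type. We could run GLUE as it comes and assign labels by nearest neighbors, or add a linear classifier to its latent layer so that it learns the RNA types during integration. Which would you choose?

Your second option trains a space that two datasets share on answers that only one of them has. The model is rewarded for spreading out the labeled cells, and that reward takes no account of whether their unlabeled counterparts follow. This probably loosens the match between the datasets, although the explanation hasn't been tested.

Here the RNA cells would get the tidy clusters, while your enhancers depend on where the ATAC nuclei land. Misplaced nuclei would carry their reads into the wrong pool, so an element specific to one tubule segment could look shared, and drop off your list.

Take the first option. An added RNA-label classifier usually fails to improve transfer, and with GLUE it tends to lower accuracy even for types present in both datasets. Give GLUE counts, without binarizing, along with the peaks and their prior links to genes. When training is finished, fit a nearest-neighbor classifier to the RNA embedding, starting with 30 neighbors, and apply it to the nuclei. Only independently annotated ATAC cells could show that supervision helps in your kidneys, and as you have none, leave it out.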